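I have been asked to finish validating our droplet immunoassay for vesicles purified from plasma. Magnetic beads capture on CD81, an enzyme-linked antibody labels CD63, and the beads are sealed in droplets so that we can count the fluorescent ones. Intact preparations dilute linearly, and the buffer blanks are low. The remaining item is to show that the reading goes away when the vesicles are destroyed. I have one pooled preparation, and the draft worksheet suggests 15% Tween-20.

What makes a droplet light up? It needs something with CD81 to hold it on the bead and CD63 to hold the label. A scrap of membrane can do both, and using droplets instead of microwells changes nothing about that. Tween-20 probably divides vesicles into several such scraps, so the worksheet's control could read two to three times higher than the intact sample. I need pieces so small that they rarely carry both proteins. Extended sonication is the better-supported way to get there.

My plan is as follows.

1. I will split the pool into matched aliquots and add no detergent.
2. I will sonicate the control for 20 minutes, keeping it cool. A quick burst could leave plenty of countable pieces.
3. Since our sonicator is untested for this, I will run 0, 5, 10, 20 and 30 minutes the first time.
4. I will load equal vesicle inputs beside a blank and convert the counts to average enzymes per bead.
5. For each time, I will calculate the remaining fraction as (treated − blank)/(untreated − blank), then adopt the shortest time at which it levels off near zero.
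6. If material allows, I will run CD81-only and CD63-only assays to confirm that both antigens survive. Damaged epitopes would also give me dark droplets. I should not expect these single-protein readings to go blank merely because the vesicles are broken.

Tween-20 might be useful later for sensitivity. That would need a titration from 0 to 15%, room in the range for threefold more signal, detergent-matched blanks and recombinant protein curves, and identically treated vesicle calibrators.

The evidence behind all this is narrow, and fragmentation is an inference, so my own time course has to settle the conditions for our platform. I will replace the detergent line on the worksheet today.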